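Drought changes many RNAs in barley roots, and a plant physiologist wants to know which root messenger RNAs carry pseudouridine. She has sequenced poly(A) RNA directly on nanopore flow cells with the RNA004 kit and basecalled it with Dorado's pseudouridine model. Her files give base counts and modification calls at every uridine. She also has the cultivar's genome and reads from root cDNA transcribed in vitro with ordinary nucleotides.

Sites should be scored on Dorado's calls, corrected for background. The U-to-C miscall that revealed pseudouridine under RNA002 is often nearly absent under RNA004, so requiring it can discard even fully modified positions. C calls must also stay out of the modified count, since they may be variants or mismapped reads.

After removing genomic variants, keep positions with at least 20 valid reads, meaning reference-matching reads classified as modified or canonical. Process the unmodified transcripts with the same model and thresholds, and find the false-positive rate for the reference 9-mer centred on each site. Then calculate:

Adjusted occupancy = modified reads / valid reads − 9-mer false-positive rate.

Retain and rank sites reaching 20%. Thin coverage, low-complexity sequence or another putative modification within five bases makes a site uncertain. High confidence requires independent support, such as chemical mapping of barley roots.

Results differ between laboratories, and the synthetic evidence covers only a few fully modified contexts. Check important sites by sequencing matched modified and unmodified oligonucleotides.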